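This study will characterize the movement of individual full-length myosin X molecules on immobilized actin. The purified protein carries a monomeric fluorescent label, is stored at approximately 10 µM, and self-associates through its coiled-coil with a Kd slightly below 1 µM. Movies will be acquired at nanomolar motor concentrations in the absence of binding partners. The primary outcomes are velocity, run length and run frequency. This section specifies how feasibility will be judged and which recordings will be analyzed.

Feasibility will be judged from observed runs in freshly diluted samples, which we expect to be sufficient. Equilibrium calculations ignore dimers persisting from the stock, Kd does not fix their lifetime, and autoinhibition permits an active minority. Each analyzed recording will therefore come from a prepared chamber loaded immediately with its own dilution of concentrated stock. Runs per actin length per minute in unbleached fields, plotted against time since dilution, will define the analysis window. Because dimer persistence has not been measured directly, we will also test whether samples left diluted yield fewer runs.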